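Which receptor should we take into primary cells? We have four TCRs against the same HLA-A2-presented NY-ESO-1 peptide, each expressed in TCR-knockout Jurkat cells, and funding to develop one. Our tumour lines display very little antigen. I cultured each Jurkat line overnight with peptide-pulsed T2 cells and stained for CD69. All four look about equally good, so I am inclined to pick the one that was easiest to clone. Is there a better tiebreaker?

Repeat the assay with a peptide titration and stop it at about 4 hours before you choose. CD69 builds towards a plateau, so weaker receptors can catch up overnight. Your tie could conceal a roughly tenfold sensitivity gap, which matters when antigen is scarce.

First confirm similar surface CD3 and tetramer binding relative to CD3. For each dose, mix 100,000 Jurkat cells with 50,000 pulsed T2 cells in triplicate. Include vehicle-treated T2 cells, TCR-negative Jurkats and plate-bound anti-CD3, all stopped at the same 4 hours. Gate on live Jurkats and record both CD69 intensity and percentage positive.

Find the dose each line needs to reach the same response, then divide by the lowest of those doses to get its sensitivity gap. Favour the receptor needing the least peptide, provided the anti-CD3 responses match.

Four hours is a starting point with limited evidence behind it, so pilot 2, 4, 6 and 20 hours and use a time when the best line is above background and still climbing. Your primary cells will need their own time course.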